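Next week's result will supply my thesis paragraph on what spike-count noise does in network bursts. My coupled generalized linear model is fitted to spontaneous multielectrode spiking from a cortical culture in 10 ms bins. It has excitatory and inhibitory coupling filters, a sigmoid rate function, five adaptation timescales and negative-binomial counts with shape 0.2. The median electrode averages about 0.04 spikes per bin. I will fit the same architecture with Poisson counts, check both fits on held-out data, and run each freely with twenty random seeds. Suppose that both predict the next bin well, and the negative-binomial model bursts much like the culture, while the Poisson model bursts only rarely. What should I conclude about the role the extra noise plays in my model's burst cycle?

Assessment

The natural reading is that extra noise kicks the quiet network into a burst. That comes from models in which noise has a fixed strength, whereas yours depends on the rate. With shape 0.2, the variance divided by the mean is one plus five times the mean count. At 0.04 spikes per bin, that is only 1.2, and since the average includes bursts, quiet periods will be closer still to Poisson. The chance of any spike is about 3.6%, against 3.9% for Poisson. Multiple spikes are more common, roughly 0.4% against 0.08%, so some contribution to ignition remains possible, especially from busier electrodes.

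Once the mean reaches one spike per bin, however, the variance is six times the Poisson value, and the chance of an empty bin is 70% rather than 37%. The distributions therefore differ most after activity has built up. There, large counts can boost recruitment and drive adaptation, but the sigmoid caps further excitation, while runs of empty bins withdraw it. The noise could thus help end bursts.

You are also refitting the model. The negative-binomial likelihood discounts errors at high rates, whereas Poisson fitting must accommodate those erratic counts through its coupling and adaptation. It may settle on a less excitable network, which would burst rarely for that reason alone. Good next-bin prediction cannot exclude this, because recorded history supplies each burst's beginning. Unlucky simulation is an unlikely explanation with twenty seeds.

Your paragraph can conclude that negative-binomial counts yield a fitted model that bursts realistically, but attributing this to noise igniting bursts risks getting the mechanism wrong. I am confident that the extra variance is concentrated within bursts, and more tentatively read it as shaping and helping terminate them, with the fitted filters largely setting how readily they start. Before making that causal claim, swap the count distributions while freezing each model's fitted parameters, and compare burst onset rates and durations separately.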